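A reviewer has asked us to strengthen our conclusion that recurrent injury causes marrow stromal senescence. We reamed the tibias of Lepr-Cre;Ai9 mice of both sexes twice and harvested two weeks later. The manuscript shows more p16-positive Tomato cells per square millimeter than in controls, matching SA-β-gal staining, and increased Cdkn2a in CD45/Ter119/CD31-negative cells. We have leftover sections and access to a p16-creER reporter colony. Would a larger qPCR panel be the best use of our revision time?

Use the time to rescore both markers with perilipin and LepR co-staining, keeping adipocytes and stroma separate. Recurrent injury converts stromal cells to Tomato-labeled fat, which is the likely source of most of your signal. More qPCR would only reexamine a mixed fraction from which mature adipocytes have largely disappeared.

Take z-stacks, since an adipocyte nucleus can pass for a stromal one in a single plane. In each animal, tally total and positive Tomato cells per area for adipocytes, LepR-positive cells lacking perilipin, and the remainder. Report each category's contribution to all positives, and compare its abundance and positive fraction with same-sex controls. Your present conclusion requires, at minimum, that the stromal fraction rises.

For independent confirmation, injure the p16-creER reporter mice, give tamoxifen two days before collection, and apply the same identity stains. This is worthwhile because the expected pattern rests on limited evidence.

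If fat carries the signal, revise the conclusion to say that senescence-associated markers increased predominantly in Lepr-lineage adipocytes. Whether those cells impair repair remains a separate question.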